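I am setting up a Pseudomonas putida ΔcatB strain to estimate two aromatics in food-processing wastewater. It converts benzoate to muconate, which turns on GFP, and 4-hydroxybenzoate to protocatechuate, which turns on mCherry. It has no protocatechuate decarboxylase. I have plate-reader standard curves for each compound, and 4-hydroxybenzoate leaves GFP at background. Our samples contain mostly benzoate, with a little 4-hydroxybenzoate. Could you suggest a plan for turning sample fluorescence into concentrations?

Your standards each contain one aromatic, but your samples contain two, and they enter neighboring branches of the β-ketoadipate pathway. Although 4-hydroxybenzoate cannot become muconate, it could change benzoate uptake, enzyme regulation or physiology. Your GFP control cannot reveal that, because it contains no benzoate response to amplify.

Quinate can boost a benzoate response in Corynebacterium glutamicum even near 0.1 mM, so a minor component deserves attention. The evidence is narrow, and your strain might show suppression or no effect. Check it as follows.

1. Titrate each compound in the final two-sensor strain. Choose doses that neither saturate the reporters nor impair growth.
2. Run biological replicates with neither compound, benzoate alone (A), 4-hydroxybenzoate alone (B), and both. This is the decisive step. Read both colors, ideally by flow cytometry to separate brightness from culture density.
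3. From mean GFP, calculate E = (F_AB − F_B)/(F_A − F_none). Independence gives 1, enhancement gives more, and suppression gives less. Judge any departure against replicate variation. Swap A and B to assess mCherry.
4. If they interact, hold benzoate fixed and lower 4-hydroxybenzoate through the range in your samples.
5. Repeat with only the affected sensor to learn whether the second reporter is required.
6. Delete a candidate linking enzyme and repeat all four conditions. I would start with PobA, which makes protocatechuate, even though that product cannot become muconate. A return to E near 1 would implicate that route.
7. Recalibrate both sensors after any deletion. Losing PobA also cuts off your red channel's ligand, so this mutant is mainly diagnostic.
8. Check muconate and several wastewater estimates by HPLC or LC-MS.

If E stays near 1 in both channels across your working range, separate curves are reasonable. Otherwise, calibrate with mixtures that span your samples.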